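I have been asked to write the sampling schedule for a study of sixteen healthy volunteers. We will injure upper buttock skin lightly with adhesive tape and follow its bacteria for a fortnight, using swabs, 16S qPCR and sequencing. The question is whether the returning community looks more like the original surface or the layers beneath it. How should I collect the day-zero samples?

Above all, I need to set the depth of the deep baseline apart from the depth of the wound. Swabbing the fresh wound is tempting, but tape takes away the layers that provide most of the recoverable bacterial DNA. At this site, about 15 strips can leave none detectable, and I would have no deep reference. Perhaps few bacteria live deeper, or perhaps swabs miss those in follicles.

The evidence for that number is thin and labs get different results, so I will start with four volunteers. I will swab separate patches after 0, 5, 10, 15 and 30 strips and run qPCR with swab, tape and extraction blanks. If 10 reliably clears the blanks and 15 does not, the counts below stand. Otherwise, I will first try the deepest reliable level as my baseline and adjust the wounds accordingly.

On one buttock I will mark three 2 cm² patches, leaving one intact and stripping the others 5 and 10 times. Ten is workable, though not proven best. Each patch gets about 50 firm back-and-forth rubs with a buffer-soaked swab, on one occasion only, because swabbing can change it. I expect low yields that may need pre-amplification.

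On the opposite buttock I will make four 2 cm² wounds with 15 strips each. That leaves some stratum corneum, whereas glistening skin usually takes 30 to 70 strips. Recolonization appears similar, although equivalence isn't established, and we don't need exposed living epidermis.

On days 1, 3, 7 and 14, I will swab a previously unsampled wound. Each result gets compared with that volunteer's own surface and deep baselines, since people differ more than depths do.

I will book the pilot now and fix the counts once its qPCR is back.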